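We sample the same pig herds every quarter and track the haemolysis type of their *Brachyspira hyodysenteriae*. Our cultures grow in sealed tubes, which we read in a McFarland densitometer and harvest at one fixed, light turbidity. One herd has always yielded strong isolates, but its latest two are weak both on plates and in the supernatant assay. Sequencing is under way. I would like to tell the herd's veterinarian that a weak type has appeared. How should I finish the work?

First find out whether those two remain weak when grown denser. Strains of this species differ in how activity changes with density, and some that look weak on plates and in light cultures later equal a strong reference. Your fixed harvest would give both kinds the same label every quarter.

1. Set two harvest points. The usual working values are OD600 0.25 and 0.55, within about 0.05. Don't rely on a generic McFarland conversion for spirochaetes. Follow pilot growth curves in your own tubes and select an early and a later reading.
2. Grow independent cultures of both isolates to each reading, with a strong reference and a known weak control at matching turbidity. The reference needs its own later harvest, since its activity can change too.
3. Add the supernatants to washed sheep erythrocytes, include sterile broth and detergent controls, and read the released haemoglobin. Percentage lysis equals 100 × (sample − broth)/(detergent − broth). Repeat with diluted supernatants if readings reach the ceiling.
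4. Analyse the two harvests separately, comparing each isolate with the reference and adjusting for multiple comparisons. Look at how large each gap is relative to the variation among controls.
5. Announce a weak type only if a clear gap persists at both harvests. If it closes, report strong capacity with density dependence. Until then, describe the isolates as unresolved.
6. When the sequences arrive, place them on a core-genome tree. Known European weak isolates mostly share one subclade, so a position outside it makes retesting beside a subclade member especially worthwhile. Position alone must not change the call.

The evidence for this behaviour is limited, and no harvest point has been validated, so add a later one if activity is still increasing. Please also tell the veterinarian that neither outcome establishes whether these isolates cause disease.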